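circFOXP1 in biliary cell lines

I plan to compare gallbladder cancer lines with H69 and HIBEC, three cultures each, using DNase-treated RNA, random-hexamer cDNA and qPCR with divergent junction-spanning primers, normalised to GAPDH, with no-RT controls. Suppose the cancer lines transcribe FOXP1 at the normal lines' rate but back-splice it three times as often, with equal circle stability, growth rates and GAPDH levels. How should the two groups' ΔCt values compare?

I start with what the qPCR responds to, which is the number of cDNA copies containing the back-splice junction. At steady state, circle abundance is production divided by loss through decay and growth dilution. With transcription, stability and growth equal, tripling back-splicing should triple the circles, and equal GAPDH preserves that ratio.

What would I see if there were no circles at all? Divergent primers point away from each other on ordinary linear FOXP1 cDNA, so I would expect little or no product. DNase and the no-RT controls address genomic DNA. Template switching during reverse transcription could mimic a junction, but that background would need to rival the real signal to compress the difference much. Equal background at a tenth of the normal signal would still leave about a 2.8-fold difference, and rare switching at that exact junction is unlikely to contribute more.

I also wonder about reverse transcriptase travelling repeatedly around a circle and making several junction copies. That could inflate an absolute count, but the same circle receives the same treatment in both groups, so the factor should cancel. Random hexamers suit a target without a poly(A) tail.

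Defining ΔCt as circFOXP1 Ct minus GAPDH Ct, I expect the cancer lines to be about 1.6 cycles lower than H69 and HIBEC, since log2 of 3 is 1.58. That is a ΔΔCt of about −1.6, or threefold more circle, assuming amplification close to a doubling per cycle.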